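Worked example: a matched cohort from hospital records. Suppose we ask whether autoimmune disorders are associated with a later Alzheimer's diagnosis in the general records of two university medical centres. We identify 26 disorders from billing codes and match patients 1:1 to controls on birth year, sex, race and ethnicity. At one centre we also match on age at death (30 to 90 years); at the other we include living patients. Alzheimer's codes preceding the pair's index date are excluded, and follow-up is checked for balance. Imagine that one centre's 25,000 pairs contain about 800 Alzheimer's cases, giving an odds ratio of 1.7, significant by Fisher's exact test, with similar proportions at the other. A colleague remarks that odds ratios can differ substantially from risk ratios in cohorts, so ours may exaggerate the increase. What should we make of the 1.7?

An odds ratio departs appreciably from a risk ratio when the outcome is common, roughly above 10%. Here a patient enters at the index date, accumulates visits and almost always leaves observation without an Alzheimer's code: 800 cases among 50,000 people is 1.6%. An odds ratio of 1.7 implies roughly 502 cases among autoimmune patients and 298 among controls, or risks of 2.0% and 1.2%. The risk ratio is about 1.68, so the exaggeration disappears on rounding. Similar proportions at the other centre give the same result.

Along the way, an autoimmune patient may see clinicians more often and have more chances to receive a diagnosis. Balanced follow-up limits differences in observation time, though not in visit frequency. That bears on why the association exists, but leaves the agreement between the two ratios intact.

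The 1.7 can be read as about a 70% higher risk of a recorded Alzheimer's diagnosis during follow-up, or roughly 0.8 percentage points in absolute terms. The colleague's concern is negligible at this frequency, and the figure stands as an association, without by itself establishing cause.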